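When a test requires two things and you care about only one, failure of the other creates false negatives.

To pass a vision test, a tadpole must both see a revolving pattern and swim with it. After a meal, many remain motionless, probably because they are sated. Counting them as failures underestimates how many can see.

For small RNA sequencing to reveal a virus in mosquito cells, the virus must be both present and processed by the host. A persistent densovirus can leave no such trace, probably because the silencing pathways pass it by.

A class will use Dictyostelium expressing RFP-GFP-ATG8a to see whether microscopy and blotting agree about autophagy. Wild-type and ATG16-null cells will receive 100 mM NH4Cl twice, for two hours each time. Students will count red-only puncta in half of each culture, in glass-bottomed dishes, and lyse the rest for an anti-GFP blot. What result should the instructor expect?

The two methods need not make the same demands, and the more demanding one can stay silent about real activity.

| Of interest | Usual signal | Also required |
|---|---|---|
| Sight | Following | Swimming |
| Infection | Viral small RNAs | Host processing |
| Autophagy | Free GFP | Release from RFP |

Students scoring free GFP could thus find no difference between strains that clearly differ under the microscope. The tadpole test is repaired by fasting, but the remedy here resembles switching to PCR for the virus: measure something else.

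In these conditions, cleavage can yield RFP-GFP as one 54 kDa piece, with nothing detectable at 27 kDa. Have students identify it with anti-RFP, then divide its anti-GFP intensity by the sum of itself and the 70 kDa reporter. This index and the proportion of red-only puncta should both fall in the mutant, though not necessarily by the same factor.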